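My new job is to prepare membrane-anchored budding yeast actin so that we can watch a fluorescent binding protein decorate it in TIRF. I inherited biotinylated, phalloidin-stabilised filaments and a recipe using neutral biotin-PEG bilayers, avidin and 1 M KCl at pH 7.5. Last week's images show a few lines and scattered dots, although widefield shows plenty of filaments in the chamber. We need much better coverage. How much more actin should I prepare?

I probably have enough already. Filaments hovering over a mostly empty membrane suggest that they cannot reach the linker. Avidin is positive at this pH and attracts negative actin, but 1 M KCl screens that pull. Biotin's affinity is no help until it reaches the pocket, and concentrated actin would tend to give me clumps.

I will therefore load at 50 mM KCl. After saturating the bilayer with avidin and rinsing, I will add 10–100 nM actin through a cut tip, wait ten minutes, and repeat until coverage levels off. Then I will rinse with five to ten chamber volumes of the same buffer and look for stationary lines. If high salt proves essential, I will use neutravidin.

A full field could still be held by charge alone, so I need a parallel chamber with unbiotinylated filaments. Heavy retention there would also send me to neutravidin. The support for this choice is mostly qualitative, so I will compare both salts with our yeast actin and confirm retention in the imaging buffer.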